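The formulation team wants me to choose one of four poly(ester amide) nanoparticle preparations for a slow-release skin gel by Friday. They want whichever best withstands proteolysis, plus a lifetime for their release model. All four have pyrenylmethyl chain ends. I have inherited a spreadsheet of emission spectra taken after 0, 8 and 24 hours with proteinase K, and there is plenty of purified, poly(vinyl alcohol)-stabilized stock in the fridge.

My recommendation depends on getting the rate order right, and three time points won't secure it. I'd be tempted to pick whichever spectrum changed least. But the third-to-first band ratio in these materials starts near water's, around 0.61, increases to about 0.67–0.69 with degradation, and may subside to about 0.65. A fragile preparation could have peaked and subsided before eight hours, and I would mistake it for a durable one.

First I need trustworthy baselines. I'll excite at 339 nm, use 2.5 nm excitation and 5 nm emission bandwidths, and step finely through 350–450 nm. After checking the band positions, I'll take R = I(387 nm)/I(376 nm) on intact replicates. Every reading will be at 37 °C.

Only a few related polymers underpin this pattern, so each of mine gets 24 hours in 2 mM NaOH at 37 °C to show its own direction and span. I'll also make sure that base and enzyme cause no instantaneous shift.

Then I'll digest about 6.5 µg/mL particles with 167 µg/mL proteinase K in water, beside enzyme-free cuvettes. Readings will be minutes apart early on and continue regularly until they settle. I'm looking for R(t) − R(0) to reach 0.03–0.08 with flat controls. My cutoff will be three replicate standard deviations, though that isn't validated.

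The preparation that peaks last is my candidate. If one is still climbing, I'll extend its run. I'll cross-check with dynamic light scattering count rates at unchanged detector settings, ignoring unreliable late sizes, and send digests for mass spectrometry to confirm cleavage.

I can't give the modellers a lifetime from R. It doesn't measure percent degraded, and something like a third of the scattering survives at the peak. They will get a ranking in water and a request to measure polymer loss directly in the gel.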